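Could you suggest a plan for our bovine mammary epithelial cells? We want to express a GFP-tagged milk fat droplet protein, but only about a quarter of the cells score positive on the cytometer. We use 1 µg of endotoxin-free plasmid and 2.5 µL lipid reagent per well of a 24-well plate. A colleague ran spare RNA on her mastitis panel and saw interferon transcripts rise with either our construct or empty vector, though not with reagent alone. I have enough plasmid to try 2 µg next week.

Go down instead. Your cells react to plasmid itself, and that defense may be suppressing expression, so a tenth of your dose could give more positives. Run triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg, all with the full 2.5 µL of reagent. Add no filler, since empty vector also provokes your cells. Read percent positive, brightness and live counts on days one and two, then keep the least DNA that matches the best result. I am extrapolating from human PC-3 cells, so let this plate confirm it.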